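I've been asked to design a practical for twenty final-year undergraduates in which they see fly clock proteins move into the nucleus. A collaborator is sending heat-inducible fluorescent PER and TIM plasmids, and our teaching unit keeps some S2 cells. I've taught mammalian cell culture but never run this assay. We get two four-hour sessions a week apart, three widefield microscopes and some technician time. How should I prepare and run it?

I'd have students induce and fix cells in week one, then image and score a time course in week two. Nuclear entry takes roughly four to eight hours, so the technician must start the later samples beforehand.

1. Pilot everything a month ahead, keeping fixed slides as backups. Grow S2 cells in Schneider's medium with 10% serum at 25°C, without CO2. They detach by pipetting.
2. Request a constitutive, full-length importin α1 plasmid and pilot it against empty vector. It imports TIM, which carries PER, and some S2 sublines seem to have too little for convincing entry. If it helps, cotransfect it for class and add 0 and 1 hour samples, since entry may then start within two hours.
3. Two days before class, transfect PER plus TIM, and PER alone as a mostly cytoplasmic control, using your collaborator's reagent and amounts.
4. Settle cells on concanavalin A coated coverslips, which flattens them for widefield imaging.
5. Heat shock sealed plates for 30 minutes in a 37°C water bath, since air warms them too slowly, then return them to 25°C. Stagger inductions to give 2, 4, 6 and 8 hour samples during class.
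6. In session one, have ten pairs induce the earliest sample, fix their assigned coverslips in 4% formaldehyde for 15 minutes, and mount with DAPI. Store slides dark at 4°C.
7. In session two, give each pair 45 minutes on a microscope. Have them score 50 cells per coded slide as cytoplasmic, uniform or nuclear, then pool the counts. Explain that the lag in culture needn't reflect clock timing.

Check now that your filters separate the two tags. Ask your collaborator for a time-lapse movie too, since live imaging would monopolise your microscopes.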